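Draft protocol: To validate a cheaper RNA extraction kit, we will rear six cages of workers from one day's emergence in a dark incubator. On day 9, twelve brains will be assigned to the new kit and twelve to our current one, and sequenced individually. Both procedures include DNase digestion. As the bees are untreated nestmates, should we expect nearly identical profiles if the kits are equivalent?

Comments: Genomic DNA carryover is the customary concern, but both procedures digest it. The weaker point is using different individuals as identical test material because they are equally old. Some individuals mature sooner than others, even untreated, and their differences get attributed to whichever method receives them.

By day 8, caged workers include nurse-like and forager-like bees, which differ in hundreds of brain genes. Expect substantial scatter even with equivalent kits. If one kit receives more forager-like brains, you could reject it for a bias it doesn't have. Classify the bees before assigning brains:

1. Randomly collect about sixty, plus reference nurses and pollen foragers from the hive.
2. Weigh bodies and guts, score hypopharyngeal glands, and freeze brains individually.
3. Extract unwashed, gutted abdomens in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS.
4. Label the hydrocarbon clusters using the references, checking them against glands and weights.
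5. Give both kits the same mix of states and cages, and include state in the analysis.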